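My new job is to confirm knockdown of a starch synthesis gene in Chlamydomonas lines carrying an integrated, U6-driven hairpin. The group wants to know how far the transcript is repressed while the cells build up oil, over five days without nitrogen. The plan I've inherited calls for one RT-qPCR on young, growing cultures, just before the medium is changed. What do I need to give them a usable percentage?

The RNA would be collected five days before the process ends. In the oil-storing microbe Schizochytrium, silencing from an integrated hairpin can weaken as cultures age. My alga may differ, but an early percentage risks overstating later repression, and no standard discount would fix it. I need three independent transformants, a hairpin-free control at each age, and a reference gene that stays steady during starvation. I'll sample before the switch and on days two and five. If knockdown holds, I'll keep the early figure, and otherwise I'll report day five.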